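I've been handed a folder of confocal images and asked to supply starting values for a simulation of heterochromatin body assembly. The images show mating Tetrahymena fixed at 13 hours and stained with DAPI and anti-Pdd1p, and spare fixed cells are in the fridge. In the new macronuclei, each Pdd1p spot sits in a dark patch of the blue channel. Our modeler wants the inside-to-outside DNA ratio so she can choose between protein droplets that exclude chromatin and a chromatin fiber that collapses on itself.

Her choice depends on which side of 1 my ratio falls, and this folder would probably put it on the wrong side. Pdd1p bodies are faint with DAPI, yet an anti-DNA antibody stains them intensely, and FISH finds germline-limited DNA collecting there. Most likely they concentrate DNA that binds DAPI poorly. Since nobody knows why, I can't trust a replacement dye unchecked.

So I need those spare cells. I'll co-stain with a sequence-independent antibody to double-stranded DNA and anti-Pdd1p from another host, titrating antibody and permeabilization until contrast settles. I'll outline bodies using Pdd1p in single sections, then divide body intensity by nucleoplasm intensity, subtracting background from both means. I expect above 1 for the antibody and below 1 for DAPI.

The signal must vanish with DNase, survive RNase, and be absent without the DNA antibody. I also want parallel FISH for a repeated eliminated element.

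She'll get both ratios, marked as relative staining. The evidence is qualitative, so if the controls hold, she should explore a range of DNA enrichments.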